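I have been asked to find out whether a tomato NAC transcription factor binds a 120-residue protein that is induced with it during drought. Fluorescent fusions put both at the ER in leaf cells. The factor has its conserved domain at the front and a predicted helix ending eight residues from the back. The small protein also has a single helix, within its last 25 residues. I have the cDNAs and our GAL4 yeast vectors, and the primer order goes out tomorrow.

My first thought was to leave off the helices so that the fusions can reach the nucleus. But both proteins look tail-anchored, and those ends could be the binding site or could line the partners up. If I clone only soluble pieces, I could get blank plates from a real pair. Anchored fusions can give selective GAL4 signals, although how they reach the reporters is unknown. The intact proteins will therefore be my primary test.

1. I will check both topologies and remove only a cleavable signal peptide, if there is one.
2. I will clone each gene through its own stop codon, with GAL4 at the N-terminus, as bait and as prey, preferably in low-copy vectors.
3. One extra reverse primer per gene will give me four matching constructs that stop just before the helix.
4. I will test both intact, only the factor cut, only the partner cut, and both cut. Two orientations make eight combinations, each scored on histidine and the stricter adenine selection.
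5. My controls will be empty vectors, an unrelated tail-anchored ER protein and ideally a close relative. The NAC bait may activate alone, which would leave me relying on the other orientation. I will also blot for the fusions.

If only anchored pairs grow, with controls negative and deletions expressed, the signal requires the anchor region. That does not establish helix contact, since deletion changes location too. If the doubly cut pair grows, the cytosolic parts are enough. If the unrelated anchored protein also gives growth, I will suspect stickiness. If nothing grows, I will try split-ubiquitin.

For mapping, I will shorten from the N-terminus, keep the anchor and repeat the controls, because fragments can acquire new partners.

The evidence behind this is limited, so I cannot promise success. Any positive needs co-localization and reciprocal co-immunoprecipitation in leaves, using N-terminal tags on anchored and anchorless versions.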